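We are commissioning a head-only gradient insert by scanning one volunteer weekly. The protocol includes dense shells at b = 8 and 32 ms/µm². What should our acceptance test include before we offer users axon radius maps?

Stable weekly values can hide model failure, so also require matching spherical-mean (SM) and spherical-variance (SV) radii. Take the normalized zeroth- and second-order harmonic norms in coherent tracts, at SNR around 100.

Using y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Here κ = 7γ²G²δ/(48D₀) for gyromagnetic ratio γ, pulse amplitude G and duration δ. Set D₀ = 2.5 and sweep D∥ over 2.0–2.6 µm²/ms.

If an offset persists, label both as effective radii. SV cancels somas, but glial processes can inflate both, typically SM more.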